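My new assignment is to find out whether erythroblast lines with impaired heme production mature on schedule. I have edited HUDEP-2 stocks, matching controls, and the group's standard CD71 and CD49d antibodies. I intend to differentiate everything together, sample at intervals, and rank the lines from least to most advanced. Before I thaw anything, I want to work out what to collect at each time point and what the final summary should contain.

Above all, I need a morphological stage count for every sample that goes through the cytometer. I will reserve cells, stain slides with May-Grünwald-Giemsa, and work out the fraction at each stage. Since hemoglobin colors the cytoplasm, paying most attention to nuclear condensation seems a sensible safeguard.

Ranking by antibodies alone would be quicker, but ALAS2 R170 mutant HUDEP-2 cells show why I shouldn't. By day 6 their CD71 and CD49d are below wild type, which reads as older, while their slides have a smaller mature fraction, which reads as younger. My ranking could depend on the instrument I picked.

I can't assume that other heme defects do the same, so I will validate the markers in my lines. That means sorting edited and control cells from parallel cultures through one tight gate, staining DNA, and comparing nuclear size. A reproducible difference would tell me that the gate mismatches nuclear maturation.

My summary will carry two rankings, one headed "surface markers" and one headed "morphology." I am adding slides to the order today.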